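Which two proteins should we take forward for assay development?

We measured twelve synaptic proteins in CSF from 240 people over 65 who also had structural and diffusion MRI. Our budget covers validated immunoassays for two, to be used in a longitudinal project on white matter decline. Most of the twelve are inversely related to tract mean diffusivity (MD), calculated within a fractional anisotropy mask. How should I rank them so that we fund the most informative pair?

Most people would sort by slope or p-value, perhaps controlling for white matter volume, and fund the top two. That could select whichever proteins best track ventricle size. Large ventricles may reduce concentrations through dilution while pushing MD up through partial voluming with CSF. Neither that covariate nor your mask reliably prevents this.

Before ranking, regress total ventricular volume on intracranial volume and call the standardized residual V. Standardize the proteins so their slopes are comparable. For each protein and tract, fit MD ~ protein + age + sex + your other covariates, then add V without changing the sample. List both slopes with confidence intervals and the fraction lost, 1 − (slope with V / slope without V).

Favor candidates whose slopes remain sizable and reasonably precise, and see whether they hold without cognitively impaired participants. The order may change, because proteins need not be equally sensitive.

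A candidate that fades could still reflect real neurodegeneration, but you cannot separate its association from ventricular enlargement. The evidence is too thin to presume any protein immune, so test all twelve.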